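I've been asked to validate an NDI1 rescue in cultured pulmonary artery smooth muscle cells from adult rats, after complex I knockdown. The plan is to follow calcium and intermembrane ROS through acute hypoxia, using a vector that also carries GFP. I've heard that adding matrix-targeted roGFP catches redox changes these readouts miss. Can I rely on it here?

Without it, I could approve a rescue that sends one signal the wrong way. That happens in mouse glomus cells, where NDI1 brings back oxygen sensing and the intermembrane rise, while the matrix signal goes up instead of down. Those cells have the enzyme from the embryo onward, though, and mine are adult muscle, so I shouldn't bet on either direction.

The probe is a workable way to find out, provided I show that it responds in my cells. Their GFP marker would contaminate its signal, so that has to go. I'll track the 400/484 nm excitation ratio before, during and after hypoxia, reading an increase as oxidation, and close every run with 0.1 mM hydrogen peroxide. A flat trace is uninformative if peroxide doesn't move it either.

The reference matters just as much. NDI1 reverses the glomus response even with complex I present, so my standard must be normal cells without NDI1, run beside knockdowns with and without it.

A match lets me keep the planned readouts for these conditions. A mismatch means recording both compartments and reporting altered matrix signaling, however good the calcium looks. I'll start by ordering the vector without GFP.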